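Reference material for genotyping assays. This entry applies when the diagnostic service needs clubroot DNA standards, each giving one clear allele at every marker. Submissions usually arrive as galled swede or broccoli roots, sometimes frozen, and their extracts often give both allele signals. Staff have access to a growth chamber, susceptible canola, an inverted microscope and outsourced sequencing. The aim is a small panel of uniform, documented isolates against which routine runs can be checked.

Raise each standard from one spore-filled host cell. Lone spores rarely establish, whereas a cell's thousands of spores usually do and generally yield a nearly pure isolate. One genotype probably dominates each cell.

1. Propagate the submission on susceptible canola for about five weeks at 20°C. The procedure rests on one laboratory's work with Canadian strains in fresh canola galls, and it is untested directly on vegetable or frozen roots.
2. Harvest when sections show dense, mature spores without decay, because you need full, unbroken cells. Save tissue for parental DNA.
3. Shake chopped galls gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature, to separate the cells.
4. Pick sharply outlined cells, which keep their original shape. Discard leaking ones, which are damaged, and those with internal boundaries, which are several cells together.
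5. Pass each through fresh water drops until no free spores are visible. Stray spores can bring back the mixture.
6. Vortex gently with small beads in 100 µL of water for about 12 minutes to free the spores. Apply to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.
7. Screen every isolate with SNP markers that show both alleles in the parent, because an occasional isolate remains mixed.
8. Sequence purified spores from parent and isolates to about 40× or more. Apply identical filters, such as depth of at least 10 and minor-allele frequency of at least 5%. Filters that discard mixed calls would fake purity.
9. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise re-isolate. Check inherited single-spore standards too, since they can be mixed.
10. Label accepted material as nearly pure rather than clonal, because rare genotypes can escape detection. Keep several isolates per submission, since they may differ.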